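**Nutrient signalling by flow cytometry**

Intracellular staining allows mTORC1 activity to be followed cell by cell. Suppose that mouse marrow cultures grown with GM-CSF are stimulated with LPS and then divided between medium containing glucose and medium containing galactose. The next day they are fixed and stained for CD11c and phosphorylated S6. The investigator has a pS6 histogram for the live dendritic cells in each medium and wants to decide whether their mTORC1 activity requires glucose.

These histograms cannot decide the matter. The experiment needs a sample in which glucose is lowered and no sugar takes its place.

In galactose, activated dendritic cells stop producing the nitric oxide that blocks their respiration. Mitochondria then supply enough ATP to keep AMPK off, leaving mTORC1 active. The histograms can therefore overlap even though a true glucose shortage would strongly reduce pS6.

Stimulate for 8 hours in normal medium, since early activation needs glycolysis. Wash, then distribute the cells among 10, 2, 1 and 0 mM glucose with dialysed serum. Keep 10 mM galactose as a separate condition, and include 20 nM rapamycin to locate the mTORC1-off peak. Fix about 20 hours later and compare median pS6 fluorescence in live cells.

A shift towards the rapamycin peak in low glucose, with increased pACC in parallel lysates, supports glucose dependence through energy stress. The expected pattern comes from qualitative blots in one culture system, so establish your own threshold and confirm it with a pS6K blot.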